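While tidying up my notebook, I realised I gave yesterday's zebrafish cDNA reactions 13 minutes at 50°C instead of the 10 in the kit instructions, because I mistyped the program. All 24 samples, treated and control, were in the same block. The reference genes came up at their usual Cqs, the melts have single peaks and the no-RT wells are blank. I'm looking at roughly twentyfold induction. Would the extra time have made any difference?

It won't have made any difference that matters. Reverse transcriptases designed for 50°C comfortably tolerate three extra minutes, and any small change in yield would be shared by treated and control samples, so it couldn't explain a twentyfold induction. Your usual reference Cqs support that. Use the cDNA and data as they are, note the 13 minutes in your notebook, and correct the saved program before its next use.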